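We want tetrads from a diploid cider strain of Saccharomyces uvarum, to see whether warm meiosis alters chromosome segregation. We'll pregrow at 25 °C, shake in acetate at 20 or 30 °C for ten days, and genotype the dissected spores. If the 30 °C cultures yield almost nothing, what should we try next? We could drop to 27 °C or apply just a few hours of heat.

Both fallbacks soften the treatment while leaving the culture method unquestioned. But failure near an environmental extreme may be specific to the method, in which case you would sacrifice the condition you care about needlessly.

For cold-tolerant S. uvarum, 30 °C is such an extreme. Liquid cultures can give just a few percent asci there while plates give about three quarters. The cause is unknown and the direct evidence is limited to one strain, so yours needs a pilot.

Try agar at 30 °C before either fallback. Grow three colonies overnight at 25 °C in 5 mL YPD each, resuspend each in 450 µL water, and spread 150 µL per acetate sporulation plate. Run flasks alongside, wait ten days, and choose by the yield of four-spored asci. If plates win, use them at 20 °C as well.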